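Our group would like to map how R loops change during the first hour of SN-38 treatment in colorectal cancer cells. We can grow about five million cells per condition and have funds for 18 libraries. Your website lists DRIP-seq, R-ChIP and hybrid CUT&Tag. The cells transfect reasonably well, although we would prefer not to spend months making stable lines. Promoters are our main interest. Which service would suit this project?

We recommend hybrid CUT&Tag. It gives good resolution at promoters, needs no stable lines, and typically uses 100,000 to 500,000 cells per reaction, leaving plenty for validation.

For one cell line, we would allocate the libraries as follows:

1. Use twelve for vehicle and 10, 30 and 60 minutes of SN-38, each in biological triplicate. The early point matters because promoter responses can be brief.

2. Use three for RNase H controls on vehicle samples and three for the same controls at 10 minutes. Tn5 favors open chromatin, so promoter peaks need this check.

A reasonable starting dose is 1 µM, confirmed beforehand by γH2AX staining. Stagger dosing so that all samples are harvested together, and keep SN-38 in the CUT&Tag harvest buffers, as its effect reverses quickly. Include an equal spike-in per cell, since normalizing to read depth can hide a global change. Please agree on sample preparation with us before treating the cells.

DRIP-seq would be better if gene bodies became the priority, but it would use most of your cells and usually resolves promoters less sharply. It also needs a washout, which blurs timing: immediate SDS lysis turns trapped Top1 complexes into permanent nicks that probably let nearby hybrids unwind, hiding gains. R-ChIP maps promoters well and gives exact timing through crosslinking, but requires expression of inactive RNase H1, and transient transfection adds variability and may stabilize the hybrids being measured.

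Save DNA from the spare cells to confirm your main findings by DRIP-qPCR. Rinse these cells and allow 15 minutes in warm, drug-free medium before lysis so the nicks reseal, piloting that interval against immediate lysis in your line.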